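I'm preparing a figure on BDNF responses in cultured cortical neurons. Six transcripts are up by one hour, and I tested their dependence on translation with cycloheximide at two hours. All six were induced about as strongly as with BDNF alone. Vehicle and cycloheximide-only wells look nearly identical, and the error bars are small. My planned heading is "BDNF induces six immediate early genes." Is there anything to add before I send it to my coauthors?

That heading could mislabel second phase genes. A transcript can lose much of its first-hour induction under cycloheximide and draw level by hour two, possibly through stress signaling and missing repressors. Small error bars and a flat drug-only control would not expose this. Whether it happens in your neurons needs testing.

First, locate each onset with BDNF samples at 0.5, 1, 2 and 4 h. Then do the decisive experiment: harvest vehicle (U), BDNF (S), cycloheximide (C) and combined (B) wells at onset as well as at two hours. Try 20 μM drug with a 10-minute lead, keeping exposure equal in C.

Where induction is significant, work out 1 − (B − U)/(S − U) from unlogged values. Compare it with the additive correction, 1 − (B − C)/(S − U), and note disagreements.

Keep your heading for genes inhibited less than 20% throughout. Describe those with early losses of 20–80% as probable second phase, and those above 80% without a drug-only effect as clear second phase. Until then, write "resistant at two hours, class unresolved."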